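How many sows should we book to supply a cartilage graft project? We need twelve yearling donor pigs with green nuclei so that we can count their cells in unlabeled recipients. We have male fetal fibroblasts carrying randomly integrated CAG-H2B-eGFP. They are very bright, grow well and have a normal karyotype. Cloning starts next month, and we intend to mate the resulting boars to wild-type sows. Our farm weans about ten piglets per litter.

**Best answer:** Change the cells before booking sows, because those boars may never reach breeding age. Pigs expressing H2B-eGFP from CAG can be born normal, then develop tremor, ataxia and hind limb lameness requiring euthanasia at three to five months. Good fibroblast growth cannot exclude this. Too much histone fusion is the probable cause, though that is unproven.

Use Cas9 to insert IRES-H2B-eGFP into the ACTB 3′ untranslated region, leaving the coding sequence, stop codon and polyadenylation signal intact. The circular donor needs porcine H2B and roughly 1 kb arms, with no promoter, added polyadenylation signal, drug marker or intact guide target. Sort green cells around day four, grow single-cell colonies, and verify both junctions and a wild-type allele with primers outside the arms. Clone uniformly labeled heterozygotes. Expect half your present brightness, which is plenty for counting nuclei.

Half the offspring should be carriers, so 12 ÷ (10 × 0.5) rounds up to three litters. Book a spare sow or two, and follow gait well past five months in both generations before scaling up.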